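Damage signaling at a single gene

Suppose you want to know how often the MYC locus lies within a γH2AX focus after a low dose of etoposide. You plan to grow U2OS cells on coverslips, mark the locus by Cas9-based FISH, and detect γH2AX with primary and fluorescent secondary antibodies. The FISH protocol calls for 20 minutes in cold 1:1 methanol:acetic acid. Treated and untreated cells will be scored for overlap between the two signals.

Most people would apply the FISH fixative first, but that erases most γH2AX foci. The leading suspicion is that acid pulls histones out. Instead, fix in methanol for 5 minutes at −20°C, wash, block, and complete both antibody incubations before the acid and FISH. Finished staining survives without a crosslinker and gives mostly similar counts, although contrast and colocalization fall in damaged cells. Results differ between labs, so compare both orders with methanol alone using your antibody. Score MYC overlap on coverslips stained first, once their counts pass that check.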